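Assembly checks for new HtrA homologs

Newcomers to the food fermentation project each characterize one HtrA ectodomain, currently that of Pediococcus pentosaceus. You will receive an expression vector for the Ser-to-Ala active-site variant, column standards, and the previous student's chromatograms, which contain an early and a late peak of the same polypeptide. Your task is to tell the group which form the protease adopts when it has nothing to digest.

1. Build a wild-type partner with identical tags and boundaries, and base your answer on it. Disabling the serine can produce abundant hexamers that the unmodified ectodomain does not form at rest. This rests on a single homolog, so yours needs its own test.
2. Isolate the pair without denaturants and discard no peaks. Inactivation is often unnecessary for recovering these Gram-positive proteins.
3. Show that the active preparation is unclipped on SDS-PAGE and cuts β-casein. Otherwise, late elution could simply mean degradation.
4. Size the pair at equal low, medium and high loads, with no substrate present. A peak that moves earlier as the load rises suggests self-association.
5. Calculate apparent mass over chain mass, and take borderline cases to ultracentrifugation. Floppy monomers can read roughly a fifth too heavy. Do not reject a monomer because other HtrAs are trimeric.
6. Present the wild-type value as the soluble domain's resting state. Explore any mutant-only complex by peptide mass spectrometry, refolding and adding substrate back. These experiments cannot replace step 1, because all of them still use the altered protein.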